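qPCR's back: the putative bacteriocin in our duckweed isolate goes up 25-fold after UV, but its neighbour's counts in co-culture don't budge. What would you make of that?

I'd take it as good evidence that the gene responds to DNA damage, as many bacteriocins do, but it says little yet about killing. My first guess is that the neighbour isn't susceptible, since most bacteriocins hit only a subset of close relatives, and strains living together are often resistant to each other.

The next possibility is too little exposure. Unless you induced the co-culture too, probably only a small minority of cells were producing, and liquid dilutes what they release. It's also possible that the protein isn't made or released, or that the gene belongs to a prophage, which UV would induce just as well. Look for immunity, lysis and phage genes beside it. Without a lysis or export system, even a strongly induced bacteriocin may stay inside the cells.

The quickest way to separate these is a spot test. Induce a mid-log culture with your UV dose or about 0.5 µg/mL mitomycin C, and collect filtered supernatant and sonicated cells after four to six hours and again after overnight growth. Spot 5 to 10 µL of serial dilutions on soft agar lawns of the neighbour and ten or so close relatives of the producer. Include an uninduced culture and, if you use mitomycin, medium containing the drug alone.

If other strains clear but the neighbour doesn't, you need a different target. Activity only in the sonicate points to poor release, while individual plaques on dilution mean phage. If the neighbour clears, repeat the competition on agar with induced, washed producers at 1:1 and 10:1, counting at about 6 and 24 hours, because regrowth can hide early killing. You'll then want a deletion mutant to tie the effect to this gene.

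If release is poor, try drying, which frees syringacin M from Pseudomonas syringae, probably as cells die, though yours may differ. Grow the mixture overnight on filters, dry for four hours at about 33% humidity, and regrow on fresh agar for a day before counting. Compare wild-type and mutant mixtures, since drying itself kills.

If nothing clears, express the gene in E. coli with its likely immunity partner and test that lysate before giving up on the annotation.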